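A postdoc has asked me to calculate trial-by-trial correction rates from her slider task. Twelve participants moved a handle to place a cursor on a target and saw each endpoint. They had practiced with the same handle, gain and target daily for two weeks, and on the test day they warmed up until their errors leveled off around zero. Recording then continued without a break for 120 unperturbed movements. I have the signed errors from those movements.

Is there any reason to leave out the beginning? That becomes necessary when a recording captures people learning an unfamiliar mapping. Their initial errors are then large and on one side, which pulls the fitted rate down and makes it a measure of acquisition.

Here that learning was over before the first recorded movement. These participants had two weeks with identical settings and went straight from a stable warm-up into the block. The opening trials are as informative about self-correction as the closing ones, and discarding them would only cost precision.

I will use all 120 movements in the ordinary way. For each participant, I will robustly fit e[t+1] − e[t] = b0 + b1·e[t] to the 119 consecutive pairs and report −b1 with its confidence interval, alongside the usual plot of errors against trial number. In my note to the postdoc, I will explain that the value is an index of correction, because independent noise by itself gives about one, and I will include rates from shuffled errors for reference.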